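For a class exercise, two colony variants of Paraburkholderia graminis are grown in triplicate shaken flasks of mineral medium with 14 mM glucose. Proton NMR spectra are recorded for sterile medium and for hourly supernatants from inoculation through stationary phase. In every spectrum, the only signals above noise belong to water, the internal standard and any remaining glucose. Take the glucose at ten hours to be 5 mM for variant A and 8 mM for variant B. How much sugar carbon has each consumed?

Begin with the ways a glucose molecule can stop contributing to the glucose signal. It can be consumed by the cells, or it can be oxidized to gluconate or 2-ketogluconate and stay in the liquid with its six carbons intact. The second route matters in aerated cultures of Burkholderia and its relatives, where it can account for most of the glucose lost, even when no glucose dehydrogenase is annotated.

Let G be glucose, P the sum of those two oxidation products, and U the net sugar consumed, all in mM. Every six-carbon unit supplied is either still in this pool or has left it, so:

G(0) + P(0) = G(t) + P(t) + U(t).

Rearranging and multiplying by six gives carbon consumed in mmol/L:

C(t) = 6 × [G(0) − G(t)] − 6 × [P(t) − P(0)].

The first term is the ordinary calculation from glucose loss. The second is the amount by which it overstates consumption when oxidation products build up.

Now evaluate P for these flasks. Both acids give proton NMR signals, and the spectra contain none. Sampling was hourly and covered all of growth, so this is not a case of a late endpoint missing a pool that rose and fell. P is negligible throughout, and the expression reduces to:

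C(t) = 6 × [G(0) − G(t)].

Glucose loss is therefore the right measure here. Variant A has consumed 6 × (14 − 5) = 54 mmol of carbon per litre, and variant B has consumed 6 × (14 − 8) = 36.

To finish, calculate C for each flask, plot it against growth, and compare the difference between variants with the spread among replicates. Read exhaustion directly from the glucose curve. Check that the carbon in new biomass is less than C, since glucose is the only carbon source and some is respired. Subject to that replicate spread, A has consumed one and a half times as much as B.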